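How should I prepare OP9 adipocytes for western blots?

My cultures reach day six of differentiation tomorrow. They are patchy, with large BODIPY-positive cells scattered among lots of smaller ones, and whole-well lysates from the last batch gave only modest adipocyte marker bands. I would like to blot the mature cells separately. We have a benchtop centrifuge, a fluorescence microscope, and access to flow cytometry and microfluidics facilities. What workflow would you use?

Keep your pellet, and inspect it along with everything above it before pouring anything away. At day six, an OP9 pellet is likely to include every differentiation stage, about 7–40 µm in diameter, and lots of cells bigger than 35 µm. Protocols that retain only the top could leave you with nothing to blot. Those protocols can work for C3H10T1/2, mouse ear mesenchymal or human marrow stromal cultures, and no one has established what makes the difference.

Here is the order I would follow.

1. Once the cells are detached, mix well and reserve a small sample that never sees the centrifuge.

2. Spin the bulk at low speed. Using BODIPY and a nuclear dye, check the meniscus, supernatant and resuspended pellet. The nucleus distinguishes a cell from an oil drop.

3. See whether the pellet accounts for the numbers and sizes in your reserve, above all in the range over 30 µm. Complete pelleting has not been demonstrated. Missing cells may be in the upper liquid, or may have ruptured if you see free fat. Recheck with any new line, later harvest or heavier medium.

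4. Call cells mature using both size and droplet pattern. Depending on the assay, a fifth to over half of small cells can be lipid-positive.

5. Should a layer gather on top, recover and wash it. For adipocytes in the pellet, or a set size class, ask your microfluidics facility about deterministic lateral displacement. Its pillar array diverts large cells gently, and you should keep around nine in ten. I would skip the flow sorter, where about half can disappear at 10 psi and almost everything above 30 µm at 20 psi.

6. Request 42 µm gaps with a row shift of one fifteenth, which puts the OP9 threshold near 19 µm, and confirm that with your own suspension. Filter the feed and keep it stirred. The product emerges roughly fortyfold diluted, so finish with a mild spin before lysis.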